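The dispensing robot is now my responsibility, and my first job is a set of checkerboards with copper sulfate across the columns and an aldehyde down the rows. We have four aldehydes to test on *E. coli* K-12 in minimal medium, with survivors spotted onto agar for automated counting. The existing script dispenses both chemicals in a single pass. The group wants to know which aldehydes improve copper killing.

A checkerboard looks exhaustive, but this script varies only concentration. An aldehyde can sensitize on one schedule and protect on another, and two aldehydes can need opposite schedules. No number of extra doses would reveal that.

I'll program twin plates for each compound, filled from the same suspension. One receives aldehyde immediately. After 24 hours, both receive copper, and the other receives its freshly diluted aldehyde. Each plate keeps an aldehyde-free row and a copper-free column, giving me controls of matching age. After equal copper exposures, I'll spot undiluted through 10⁻⁶.

Each well gets the score log10(combination / aldehyde only) − log10(copper only / untreated), using its own plate's controls. Negative scores mean sensitization, and positive scores mean protection. I'll interpret only doses where aldehyde alone is harmless and copper alone leaves countable survivors, treating blank spots as bounds.

The evidence for reversal covers just two aldehydes in cultured *M. tuberculosis*, so independent repeats must show whether it happens here. I'll keep the two maps separate and examine both before rejecting anything.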